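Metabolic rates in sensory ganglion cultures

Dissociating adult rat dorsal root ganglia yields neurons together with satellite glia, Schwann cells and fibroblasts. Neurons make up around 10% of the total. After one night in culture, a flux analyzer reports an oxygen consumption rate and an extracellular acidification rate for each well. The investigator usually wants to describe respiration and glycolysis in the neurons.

Test the mixture before purifying it, since purification can lose large neurons. Despite their numbers, the small non-neuronal cells may contribute minimally to respiration and even to acidification. Evidence is limited, so verify this locally. Shortly after plating on uncoated plastic, wash sister wells repeatedly to dislodge the weakly adherent neurons. Assay them beside mixed wells the next day, and confirm by staining that the other cells remained. For each background-corrected readout, multiply the washed-to-mixed rate ratio by the mixed-to-washed ratio of non-neuronal counts. If this share cannot explain the effect studied, purification is unnecessary.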